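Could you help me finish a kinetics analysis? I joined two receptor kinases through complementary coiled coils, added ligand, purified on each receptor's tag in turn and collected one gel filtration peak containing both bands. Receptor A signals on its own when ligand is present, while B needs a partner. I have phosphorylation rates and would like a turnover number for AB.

Measure composition first, because AA homodimers can survive that purification and could make up about half your peak. Obtain the A:B molar ratio, R, by quantitative mass spectrometry. With only AA and AB present, the heterodimer fraction is f = 2/(R + 1). Assay AA under identical conditions and, assuming independent contributions, calculate k_AB = [k_obs − (1 − f) × k_AA]/f using rates per dimer. Check this against a mutant that selectively loses AA, remeasuring its composition. For EGFR/HER2, replacing EGFR's dimerization arm disrupts homodimers while sparing heterodimers. Other pairs need their own mutations.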